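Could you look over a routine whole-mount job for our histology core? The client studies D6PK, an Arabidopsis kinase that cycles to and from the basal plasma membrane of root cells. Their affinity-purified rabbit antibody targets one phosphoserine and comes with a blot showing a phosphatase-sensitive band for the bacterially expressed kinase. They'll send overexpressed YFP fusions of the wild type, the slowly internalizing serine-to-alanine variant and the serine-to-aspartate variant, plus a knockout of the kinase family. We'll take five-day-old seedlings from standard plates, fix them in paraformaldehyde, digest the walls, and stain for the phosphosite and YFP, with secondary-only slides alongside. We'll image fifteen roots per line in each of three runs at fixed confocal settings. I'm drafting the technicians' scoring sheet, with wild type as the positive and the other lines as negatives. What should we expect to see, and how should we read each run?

The assignment I would question first is wild type as the positive. The blot shows that the antibody recognizes kinase made in bacteria, where phosphate can accumulate without the plant's phosphatases or trafficking. In roots, the slow internalization of the alanine variant suggests that phosphorylation helps the kinase leave the membrane. The phosphorylated form may therefore be brief, scarce and quickly dispersed into the cytoplasm. Even with overexpression, I think there is a substantial risk that a perfectly good run will show bright basal YFP and little or no phosphosite signal.

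The aspartate variant is not a dependable negative either. Some phosphospecific antibodies accept aspartate and many do not, so it could stain without carrying any phosphate at that site. The alanine variant is the best negative because it supplies abundant fusion protein without the target serine, although endogenous kinase could contribute a little. The knockout reveals unrelated binding, and secondary-only slides reveal detection background.

Poor wall digestion or loss of membrane protein during fixation should show up in the YFP stain, so neither needs another control. Your replication is ample, but repeating a blank cannot distinguish scarce phosphorylation from an antibody that fails in fixed tissue.

I would rewrite the sheet with wild type as the test sample, alanine and knockout as negatives, and aspartate as recorded without a pass criterion. Accept staining quality when the fusion lines show YFP, with basal signal in wild type, and the negatives are low. Score phosphosite intensity relative to YFP at the membrane and inside cells. In the first run, also treat spare wild-type and alanine seedlings with calyculin A, about 1 µM for 30 minutes before fixation, as a candidate positive. Signal specific to treated wild type would show that blank untreated roots are below detection. If both stay blank, report the phosphosite result as inconclusive.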